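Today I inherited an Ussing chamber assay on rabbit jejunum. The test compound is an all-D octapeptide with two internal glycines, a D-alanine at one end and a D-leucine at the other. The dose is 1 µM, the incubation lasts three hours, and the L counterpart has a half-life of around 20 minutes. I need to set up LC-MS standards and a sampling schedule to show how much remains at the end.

Before assuming stability, I should look at where the glycines sit. They matter when they occupy a free terminus, because glycine has no D form and mucosal peptidases can still clip it off. In that case I would start from only twice the L half-life and watch for a different main fragment. Even that estimate would need checking, as results across labs are inconsistent.

Here both glycines are inside the chain, and each end is a true D-residue. There is no terminal glycine to clip, so I have no reason to predict a 40-minute half-life. Expecting most of the peptide to last is a sensible starting point.

I will proceed with the ordinary design. I will sample at 0, 60, 120 and 180 minutes, use our routine standards bracketing the diluted dose, and report each concentration as a percentage of time zero. A tissue-free chamber will reveal losses to the apparatus, and the L counterpart, sampled early, will show that the tissue's enzymes are active. The time course itself will verify whether the compound holds up.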